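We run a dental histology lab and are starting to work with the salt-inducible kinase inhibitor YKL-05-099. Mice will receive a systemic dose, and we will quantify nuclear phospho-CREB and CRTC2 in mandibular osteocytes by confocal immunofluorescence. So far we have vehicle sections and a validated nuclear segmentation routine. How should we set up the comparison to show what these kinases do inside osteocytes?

A brighter nucleus shows where a signal arrived, but it cannot show where the drug acted. Osteocytes respond to parathyroid hormone (PTH), and your compound can increase PTH in blood, so drug versus vehicle may mix local and endocrine effects.

Pair the imaging with blood sampling from 30 minutes through 24 hours. Assay PTH, along with FGF23, and cover both fixation time and the one-to-three-hour window. Published experience with PTH is uneven, so verify it in your colony.

Then image mice given a second inhibitor from another chemical class, such as SK-124. Confirm that it leaves PTH unchanged and moves CRTC2 into osteocyte nuclei. Include each vehicle and injected PTH. Jaw phospho-CREB staining peaks roughly an hour after PTH, but pilot the timing for each treatment.

Express background-corrected nuclear intensity relative to the matching vehicle. Changes produced by both inhibitors probably reflect the kinases. Staining found only after PTH and a drug that raises it is probably endocrine, and should disappear under PTH receptor blockade. Without that last test, potency and off-target differences remain possible explanations.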